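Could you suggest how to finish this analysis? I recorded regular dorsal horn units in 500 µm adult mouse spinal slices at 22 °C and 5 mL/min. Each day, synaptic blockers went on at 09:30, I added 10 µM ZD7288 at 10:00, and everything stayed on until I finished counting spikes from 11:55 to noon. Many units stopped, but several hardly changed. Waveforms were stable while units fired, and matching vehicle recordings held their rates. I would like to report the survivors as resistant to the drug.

Yes, you can report them that way. Apparent resistance is misleading when firing is sampled before the drug has had time to work, which for ZD7288 in thick, cool spinal slices can mean 70–90 minutes. Your counting window began 115 minutes after addition, comfortably beyond that range, so the ordinary before-and-after comparison is appropriate.

Take each unit's control rate from 09:55 to 10:00, when only the synaptic blockers were present. Divide its rate just before noon by that value. Classify ratios of 0.2 or less as inhibited, and give their number as a fraction of all the regular units. Plot the individual ratios too, so that readers can distinguish unchanged cells from those that merely slowed, and put the vehicle ratios alongside.

Your controls already address rundown and recording drift, so you have no reason to repeat the series. State the concentration, exposure, thickness and temperature in the methods. Describe the silenced cells as consistent with Ih dependence, because ZD7288 can also act on other channels and on transmitter release.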